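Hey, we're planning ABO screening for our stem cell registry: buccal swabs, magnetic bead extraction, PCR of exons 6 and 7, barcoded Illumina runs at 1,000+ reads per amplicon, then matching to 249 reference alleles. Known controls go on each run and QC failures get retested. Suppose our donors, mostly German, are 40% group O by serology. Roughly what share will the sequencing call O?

It comes down to whether the changes that make people group O lie within your amplicons, and in German donors they nearly always do. The great majority of O alleles carry the c.261delG frameshift in exon 6, and most of the rest carry c.802G>A in exon 7. The main differences between A and B are in exon 7 too. At 1,000 reads, both alleles should be easy to see in samples that pass QC.

You will miss variants in other exons or regulatory regions that silence an apparently normal A or B allele, so an occasional serological O will be called A or B. To shift your total noticeably, though, those would have to affect a percent or so of donors, and in this population they should be roughly one in a thousand or rarer. That is fine for registry screening, particularly as selected donors get serological confirmation before transplantation.

Expect the sequencing to call about 40% of your donors group O, essentially the same as serology.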